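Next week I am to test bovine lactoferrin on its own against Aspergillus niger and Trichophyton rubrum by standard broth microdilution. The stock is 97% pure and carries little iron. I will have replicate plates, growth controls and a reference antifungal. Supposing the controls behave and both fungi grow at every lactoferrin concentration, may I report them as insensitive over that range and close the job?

The natural first move is to write "minimum inhibitory concentration above the highest level tested" and finish. Before I do, I should ask whether that result would describe the fungi or merely this stock.

With Candida or Cryptococcus, the question would have force. Against those yeasts, a very pure lactoferrin can be some eight times less potent than dairy powder, even when iron has been taken out of both in the same way. There I would test a second source alongside mine and, if they disagreed, examine iron and source separately.

Both of my organisms are moulds, however. Most moulds give no inhibitory endpoint with either kind of product, including the powders that work on yeasts. Growth throughout the series is therefore what I should expect, and it gives me no reason to blame the bottle or spend days on dialysis.

If the controls pass and all the lactoferrin wells grow, I will report both moulds as insensitive to lactoferrin alone under these conditions, state the range and lot, and close the job.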